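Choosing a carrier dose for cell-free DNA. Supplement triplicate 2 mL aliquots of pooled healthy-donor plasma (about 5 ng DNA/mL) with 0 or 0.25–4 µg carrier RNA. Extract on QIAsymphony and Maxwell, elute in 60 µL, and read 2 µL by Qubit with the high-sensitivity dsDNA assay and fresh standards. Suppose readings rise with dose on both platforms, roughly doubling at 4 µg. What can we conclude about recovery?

Each aliquot holds about 10 ng of DNA, giving at most 0.17 ng/µL in the eluate, near the bottom of the assay's range with a 2 µL sample. The top carrier dose could contribute up to 67 ng/µL of RNA, a 400-fold excess. The dye prefers double-stranded DNA, but its selectivity is finite. If much of the carrier elutes, a response of only roughly 0.25% of that to the same mass of DNA would equal the entire genuine signal. This background would rise with dose on both platforms, and fresh standards would not correct it.

Extract carrier-only blanks at each dose, and add carrier to finished carrier-free eluates to see whether the reading rises with no change in DNA. Measure recovery by short-amplicon qPCR or digital PCR of a human target or a DNA spike added before extraction.

The doubling does not establish better recovery, since carrier fluorescence could account for all of it. Choose the dose from the PCR results.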